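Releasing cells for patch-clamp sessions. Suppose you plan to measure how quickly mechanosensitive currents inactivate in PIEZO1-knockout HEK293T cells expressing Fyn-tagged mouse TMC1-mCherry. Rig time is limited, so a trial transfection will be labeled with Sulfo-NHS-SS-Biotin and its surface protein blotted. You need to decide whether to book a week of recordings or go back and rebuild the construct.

1. Never cancel on a faint biotin band alone. This construct labels weakly in this line even though it reaches the surface and gives mechanosensitive currents.
2. Transfect TMC1 lacking Fyn in parallel, and include it in every assay. It stays inside the cell and shows what failed delivery looks like.
3. Coexpress EGFP-CAAX in dishes for confocal imaging, because it marks the plasma membrane independently of lysine labeling.
4. Calculate the Manders coefficient by dividing EGFP intensity in mCherry-positive pixels by total EGFP intensity. Average over cells, expecting roughly 0.5 with Fyn and no more than 0.01 without. The value describes marker overlap, so it neither gives the share of TMC1 delivered nor proves insertion.
5. Blot equal amounts of isolated plasma membrane to confirm the images. Look for more TMC1 with Fyn, since the control lane will not be blank.
6. Troubleshoot delivery if neither labeling nor imaging distinguishes the constructs. If imaging does and the membrane blot agrees, book the rig.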